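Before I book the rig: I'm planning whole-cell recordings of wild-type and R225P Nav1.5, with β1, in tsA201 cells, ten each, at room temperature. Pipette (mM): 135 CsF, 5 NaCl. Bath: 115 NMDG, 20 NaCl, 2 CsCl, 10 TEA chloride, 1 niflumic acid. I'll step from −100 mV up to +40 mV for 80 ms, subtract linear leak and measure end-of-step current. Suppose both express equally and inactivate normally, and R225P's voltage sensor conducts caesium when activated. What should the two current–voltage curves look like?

Let's start with what can carry current at 80 ms. We have 135 mM caesium inside and 2 mM outside, so its equilibrium potential is roughly −105 mV, and any caesium pathway opened by depolarisation passes outward current.

Could the central pore confuse us? By then it is almost fully inactivated, and it passes caesium poorly. With equal expression and normal inactivation, the small residue is shared by both groups. Endogenous currents are also shared, and largely suppressed by caesium, TEA and niflumic acid.

Could leak subtraction remove our signal? It would if the mutant pathway were open where we estimate leak. But this one requires an activated sensor, so leak measured around −100 mV or below, after recovery from the previous step, contains essentially just the ordinary background. We simply avoid fitting leak across the depolarised range.

So we should see wild type lying nearly flat and close to zero. R225P should overlap it at negative voltages, then bend outward as the sensors activate, roughly from −60 to −40 mV, and keep rising to +40 mV with the driving force. The current will be small beside the peak sodium current, perhaps a few pA/pF depending on expression. The gap between the curves is the gating pore current, and we can book the rig.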